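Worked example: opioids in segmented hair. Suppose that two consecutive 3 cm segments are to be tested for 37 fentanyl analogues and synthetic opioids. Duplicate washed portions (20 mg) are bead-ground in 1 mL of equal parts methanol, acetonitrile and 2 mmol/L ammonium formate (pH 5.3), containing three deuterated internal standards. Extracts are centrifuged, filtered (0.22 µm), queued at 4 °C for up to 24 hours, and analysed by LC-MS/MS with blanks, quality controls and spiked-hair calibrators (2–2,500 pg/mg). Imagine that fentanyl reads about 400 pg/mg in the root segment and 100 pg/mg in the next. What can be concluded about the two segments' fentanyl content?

The calibration rests on spiked hair, where drug sits on or near the surface. It assumes that drug incorporated within authentic hair, partly bound to melanin, reaches the solvent about as readily. Deuterated standards cannot check this, because they start in solution. However, bead grinding exposes the fibre interior, and a mildly acidic aqueous-organic mixture dissolves fentanyl well. Some under-recovery could lower both absolute values, but adjacent segments of the same hair should behave similarly. Creating a fourfold difference would require recovery from the second segment to be only a quarter of that from the first, which is implausible.

The method also assumes that sample extracts behave like calibrator extracts during storage and ionisation. Fentanyl lacks the labile ester found in remifentanil and should be stable for a day at 4 °C in this solvent. Three internal standards cannot perfectly track 37 compounds, but the comparison here involves one compound in two closely similar matrices. Differences of even a few tens of percent would leave the contrast intact, and both readings lie well inside the calibrated range.

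Reading segments as a calendar requires a further property, namely that hair retains what it acquired during growth and gains nothing afterwards. Real hair meets this only approximately. Washing, weathering and especially bleaching can deplete older lengths, while sweat or external contact can add drug. These processes change what the hair actually contains, so they limit conclusions about intake without making the measurement wrong.

With acceptable blanks, controls and duplicates, both segments can be concluded to contain fentanyl, and the root segment holds about four times as much per milligram, approximately 400 against 100 pg/mg. At roughly 1 cm of scalp hair growth per month, this is consistent with greater exposure in the latest three months than in the preceding three, although it does not establish a fourfold increase in dose.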